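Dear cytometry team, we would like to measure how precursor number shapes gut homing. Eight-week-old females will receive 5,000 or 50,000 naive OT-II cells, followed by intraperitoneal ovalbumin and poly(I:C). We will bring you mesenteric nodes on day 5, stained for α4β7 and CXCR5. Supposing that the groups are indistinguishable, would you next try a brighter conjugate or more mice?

Thank you for the details. You are setting off a response and inspecting it once, well after it starts. An effect can grow and recede within that time, leaving little trace. Non-growing yeast fed only labelled formate, for instance, can carry less label in their metabolites after three days than after one, probably because they starve and draw on older, unlabelled carbon.

Your day 5 nodes are likewise a late harvest. They will understate the influence of precursor number, and neither brighter staining nor extra animals can recover a difference that has passed.

With your immunization, transfers of 50,000–200,000 cells raise the α4β7+ fraction on day 3 relative to 5,000, and the fractions converge by day 5. The direction is opposite to what crowding around dendritic cells would predict, and is unexplained. No dose dependence is detectable in CXCR5+ frequency or relative egress.

Please book both days, keep the immunization identical, and add a 200,000-cell group if you can. Bring nodes for the early session too, since low-dose blood will hold too few donors. For each day we will subtract the low-dose percentage from the high-dose percentage, with a confidence interval. Expect a positive α4β7 difference that shrinks toward zero.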